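See intact ribosomal RNA, and you might declare an RNA-cutting Cas13 enzyme free of bystander damage. Yet an enzyme can spare that RNA while disturbing hundreds of genes, possibly because it prefers other substrates. The gel reports damage only if it falls on one particular molecule.

Now take bacteria standing in a tube. A surface protein may make them cling when pressed together without making them settle any faster, because settling also requires them to meet and build sinking clumps. The mechanisms differ, but each test attaches a condition to seeing the activity.

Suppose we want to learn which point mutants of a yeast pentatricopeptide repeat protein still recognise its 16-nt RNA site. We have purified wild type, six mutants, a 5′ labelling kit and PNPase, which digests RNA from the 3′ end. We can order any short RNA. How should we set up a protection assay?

Choosing the RNA means choosing what a protein must accomplish to be counted, and every added hurdle can exclude true positives. You might add a tail and look for a stalled product. But that product is our ribosomal fragment, our sediment: it appears only if a bound protein also resists an engaged enzyme. Mutants that still bind could be called inactive.

And PNPase, given a tail, can chew through a bound site, probably pushing the protein off. Eight nucleotides apparently suffice for one yeast protein. Laboratories disagree on this, so check your wild type with and without a tail.

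For the first screen, stop the RNA 0–1 nt past the site, leaving a 3′ hydroxyl. Confirm that it is degraded with BSA, then score full-length survival against each protein's enzyme-free lane. If you want boundaries later, try the exonuclease Dis3 on a separate RNA with about 12 nt downstream.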